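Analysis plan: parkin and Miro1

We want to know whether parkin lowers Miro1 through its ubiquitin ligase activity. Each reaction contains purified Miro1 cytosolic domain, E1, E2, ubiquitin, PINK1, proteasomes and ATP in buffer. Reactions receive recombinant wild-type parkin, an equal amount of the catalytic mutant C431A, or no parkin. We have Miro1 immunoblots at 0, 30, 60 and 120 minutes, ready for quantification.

We will use C431A as the ligase control. In cells, mutating this cysteine can also disable parkin's transcriptional repression, so target recovery is ambiguous and calls for intact parkin carrying a nuclear export signal. These purified reactions make no new Miro1, so there is nothing to repress.

We will divide each Miro1 signal by its starting value, including the higher ubiquitinated bands so that modification is not counted as loss. If Miro1 disappears with wild type while C431A tracks the reaction without parkin, we will report ligase-dependent degradation in vitro.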